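Anyone measuring seawater surfactants might suppose that pooling two extracts makes scarce compounds easier to see. In fact, it can make the positively charged ones undetectable, because negatively charged ones mask them, probably by pairing up and excluding the assay dye.

Vaccine testing has a related difficulty. Thimerosal, a preservative, stays with the sample and weakens the colour on an antibody assay plate, possibly by damaging its reagents. A fair comparison needs a reference containing the same preservative. In each case, an ingredient of the sample alters the reporting step.

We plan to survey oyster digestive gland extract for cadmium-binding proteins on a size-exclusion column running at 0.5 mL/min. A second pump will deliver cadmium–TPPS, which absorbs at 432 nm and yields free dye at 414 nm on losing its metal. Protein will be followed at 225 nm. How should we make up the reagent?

The reporter will meet the sample's constituents directly, and any that engage it can reduce its response. Eluting protein acts here as the masking surfactant or preservative does, so active fractions could be passed over. Separation cannot remove an interferent that is also the target, and a matched reference would not bring back a vanished peak.

The interaction must therefore be blocked. Proteins bind demetallated TPPS and red-shift it toward the complex's band, so genuine binding may leave nothing at 414 nm. SDS suppresses this.

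1. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0.
2. When the 432 nm band appears, add SDS to 0.1%.
3. Keep the column detergent-free, introducing reagent downstream.
4. At the working flow ratio, which dilutes the SDS, confirm that the complex is stable and that EDTA produces a 414 nm signal with protein present.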